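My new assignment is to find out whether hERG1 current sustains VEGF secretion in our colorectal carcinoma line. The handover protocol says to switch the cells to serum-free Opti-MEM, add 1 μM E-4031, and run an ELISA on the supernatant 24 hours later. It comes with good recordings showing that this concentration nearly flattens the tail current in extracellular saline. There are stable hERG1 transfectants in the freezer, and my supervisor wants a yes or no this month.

Those recordings don't tell me what happens in the wells. A blocker can lose much of its effect within minutes in medium, even without serum, so unchanged VEGF might just mean unblocked channels. The evidence is slim and E-4031 may be fine, but I need to measure it.

I'll prepare 1, 5, 15 and 40 μM in fresh saline, in Opti-MEM held at 37°C for 15 minutes, and in Opti-MEM incubated with cells for 24 hours. Using the transfectants, I'll record tails at −120 mV after 10 seconds at 0 mV, checking that conditioning at −70 mV largely removes them. With drug-free medium as a control, percentage block is 100 × (1 − tail with drug / tail without).

The 24-hour samples decide my doses. If 1 μM holds up, it stays. Otherwise, I'll extend the series until block is strong and see whether VEGF per cell follows it. Higher doses will need a hERG1-negative, EAG-positive line, a second blocker and another secreted protein as controls.

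Without verified block, I can only report a flat ELISA as inconclusive.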